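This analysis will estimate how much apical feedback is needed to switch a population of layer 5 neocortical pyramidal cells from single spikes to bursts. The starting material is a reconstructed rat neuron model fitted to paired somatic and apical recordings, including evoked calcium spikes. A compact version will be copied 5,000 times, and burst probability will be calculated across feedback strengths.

A quick branch collapse could wrongly suggest that feedback hardly ever causes bursts. Collapsing shortens an excitable tree, which can remove bursting from pyramidal models, although Purkinje models lose tonic firing instead. Neither area correction nor added load replaces that length.

We will preserve the soma, form three serial dendritic cylinders with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, and attach them through one long, narrow compartment with active dendritic membrane. Dendritic capacitance, calcium shell depth, and all channel, pump and exchanger densities will be scaled by original over reduced dendritic area.

Our main calibration will sweep the connector's length over several hundred micrometers at the model's axial resistivity, rescaling at each value. Failure to burst will prompt both shorter and longer trials, because excessive distance also prevents bursts. We will accept only a length that reproduces every firing mode of the detailed cell.

This construction is borrowed from Purkinje modeling and is unproven for our cell. Feedback thresholds will be estimated only after dendritic voltages and responses to apical synapses agree with the original.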